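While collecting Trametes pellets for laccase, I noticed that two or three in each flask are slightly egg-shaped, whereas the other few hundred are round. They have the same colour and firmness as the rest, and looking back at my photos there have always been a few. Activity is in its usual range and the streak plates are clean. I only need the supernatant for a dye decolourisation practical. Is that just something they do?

Yes, that's just something they do. Two or three egg-shaped pellets among a few hundred is normal in a shaken Trametes culture. A pellet can start from an elongated scrap of mycelium, or two young ones can stick together and round off incompletely. With normal colour, firmness and activity, and clean streak plates, there's no reason to pick them out or change how you grow them.

Go ahead and harvest as usual. For the practical, I'd do the following:

1. Pour the culture through muslin or Miracloth, then spin at about 4,000 × g for 10 minutes if it's cloudy, since fine debris adds to the absorbance readings.

2. Pool the supernatant from all the flasks so that every group starts with the same activity.

3. Keep it at 4 °C if the class is within a few days. For a longer wait, freeze aliquots at −20 °C and check the activity of a thawed one, as freezing can cost you some.

4. Try it with your dye the day before. Acetate buffer at about 50 mM and pH 4.5 to 5 is a good starting point, with enough dye for an absorbance near 1 at its peak. Adjust the amount of supernatant until the fading is obvious within the session.

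5. Include a dye-only tube and one with supernatant boiled for 10 minutes, so students can see that the fading needs active enzyme. Blank against buffer plus supernatant, which often has a tint of its own.

If you haven't chosen the dye yet, Remazol Brilliant Blue R works well because Trametes laccase usually decolourises it without a mediator, and you can follow it at about 592 nm.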